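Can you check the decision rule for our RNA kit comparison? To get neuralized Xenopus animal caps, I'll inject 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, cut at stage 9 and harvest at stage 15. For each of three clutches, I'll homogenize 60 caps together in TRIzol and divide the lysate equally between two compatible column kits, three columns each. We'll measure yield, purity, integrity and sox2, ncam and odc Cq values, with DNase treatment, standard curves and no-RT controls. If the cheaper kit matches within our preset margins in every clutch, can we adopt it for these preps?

The injected RNA is translated into a truncated receptor that suppresses BMP signaling, steering the caps toward neural tissue and expression of sox2 and ncam by stage 15. Leakage, uneven injection or a little contaminating marginal tissue could alter how neural any one cap becomes. However, all 60 caps from a clutch are homogenized together, so that variation reaches both kits equally and cannot masquerade as a kit difference.

In TRIzol, nucleases are inactivated and the transcripts enter a common lysate. Dividing it six ways gives ten cap equivalents per column, on the order of a few micrograms of RNA at most. That is below the capacity of standard columns and sufficient for the planned measurements. Both kits accept TRIzol, so neither is being tested with unsuitable chemistry.

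At the column, RNA can pass through unbound, stay on the membrane, degrade or elute with contaminants. The first two outcomes reduce yield, and the third lowers integrity. Carryover of phenol, guanidine or yolk material appears in the purity readings or as impaired amplification. Genomic DNA could imitate recovered transcript, particularly for intronless sox2, but DNase treatment and no-RT controls cover that route. Residual injected RNA is shared between the kits and is not a target of these assays.

The eluate finally becomes cDNA and a Cq value. Normalizing to odc alone could conceal a uniform loss, but yield and the individual Cq values are also being compared, and the standard curves establish efficiency and the usable range. Uninjected caps would be needed to demonstrate induction, yet they add nothing to the question of whether two kits recover the same RNA from one lysate.

Three columns per kit show technical scatter, and three clutches show whether agreement holds across biological material. Requiring preset margins to be met in every clutch also avoids treating a merely nonsignificant difference as equivalence. The conclusion is confined to the sample type actually tested.

The rule is sound, and if the cheaper kit meets it, it can be adopted for these preps.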